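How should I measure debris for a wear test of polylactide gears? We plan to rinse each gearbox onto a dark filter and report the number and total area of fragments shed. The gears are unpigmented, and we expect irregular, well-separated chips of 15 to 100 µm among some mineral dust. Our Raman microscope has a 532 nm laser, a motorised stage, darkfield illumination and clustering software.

Best answer: Pigment fluorescence is the usual fear with manufactured parts, but your gears contain no pigment.

Think instead about asking one instrument both what an object is and where it ends. Whenever a boundary is drawn around the readings good enough to classify, any fading towards the margin moves that boundary inward. You cannot count on other errors to compensate, and an object that is faint throughout drops out.

Your software invites a fast map followed by a tally of polylactide pixels. Chip rims give poor spectra, however, so they may go unassigned along with whole small chips, and the gears would look more durable than they are. Laboratories disagree about how much this matters, but fast maps can underestimate number and especially area.

Get the geometry from a photograph and use Raman only for identity. Clamp the filter flat and image it in darkfield, with more than about 50 pixels covering your smallest chip. Blur lightly and apply a local threshold, making separate passes for large and small objects, with starting windows of about 49 and 9 pixels. Tune these against several hand-marked images. Then acquire about 20 s of signal near each object's centre, match it to a library, and count and sum the optical areas of confirmed polylactide. To learn whether mapping falls short on your instrument, map one of those fields and divide its mapped area by the confirmed optical area.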